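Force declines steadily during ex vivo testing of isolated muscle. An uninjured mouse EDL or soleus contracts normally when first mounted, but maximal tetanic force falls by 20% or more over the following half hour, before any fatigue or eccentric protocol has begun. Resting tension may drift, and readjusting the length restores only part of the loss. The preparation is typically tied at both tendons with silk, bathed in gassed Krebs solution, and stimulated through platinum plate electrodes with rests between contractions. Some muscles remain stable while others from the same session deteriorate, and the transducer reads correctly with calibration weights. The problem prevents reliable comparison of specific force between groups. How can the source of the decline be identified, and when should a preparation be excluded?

Variation within a session most suggests dissection damage or slipping knots. Check in this order:

1. Inspect for opaque or hypercontracted fibers, especially if retensioning fails. Handle only the tendons, without stretching.
2. Mark the tendons beside the knots. Movement or falling resting tension indicates slippage, so retie near the myotendinous junction.
3. Suspect hypoxia if resting tension rises or larger muscles fail. Use 25°C, continuous 95% oxygen with 5% CO2, pH 7.4 and three-minute rests.
4. Increase the current briefly. Recovery indicates submaximal stimulation, so work about 20% above the plateau.

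Equilibrate for 10 to 15 minutes, then record three baseline tetani. I would exclude for visible damage, persistent slippage or over 10% force loss. Set these criteria beforehand and report exclusions by group, since fragility can be a phenotype.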